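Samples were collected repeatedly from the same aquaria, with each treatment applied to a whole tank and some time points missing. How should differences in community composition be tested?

Use PERMANOVA with the tank as the unit of replication, testing treatment and time separately because they need different permutations. Shuffling all samples freely would treat repeated samples as independent and overstate significance.

1. Calculate Bray-Curtis distances on rarefied counts or relative abundances, or use Aitchison distances for a compositional analysis. Plot an ordination with each tank's trajectory joined up.

2. For treatment, average each tank's profiles over a comparable post-treatment period, then run PERMANOVA on one profile per tank, for example with adonis2 in vegan and 9,999 permutations. Use shared dates where possible, so that gaps don't masquerade as treatment effects. Setting tank as strata cannot test treatment, because treatment never varies within a tank.

3. For time and its interaction with treatment, use all samples, fit tank first, then time and the interaction, and permute within tanks. Treat these P values as approximate if neighbouring dates are strongly correlated. As a check, compare each tank's change from baseline between treatments.

4. Check dispersion with betadisper on the tank profiles, since PERMANOVA can respond to differences in spread, especially with unequal groups.

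5. Report effect sizes and the number of tanks. With three tanks in each of two treatments, there are only ten distinct splits, so the smallest possible P value is 0.1. With one tank per treatment, you can only describe the differences.

If the gaps are extensive, I'd use mixed models on the leading ordination axes, with treatment, time and their interaction as fixed effects and tank as a random effect. These handle unequal sampling and can include temporal correlation, though they test only the variation those axes capture. For individual taxa, use MaAsLin or ANCOM-BC2 with a tank random effect and false discovery rate correction.

Don't impute missing samples, but do check why they are missing. If treatment caused the losses, through mortality for example, repeat the analysis on the period before they began.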